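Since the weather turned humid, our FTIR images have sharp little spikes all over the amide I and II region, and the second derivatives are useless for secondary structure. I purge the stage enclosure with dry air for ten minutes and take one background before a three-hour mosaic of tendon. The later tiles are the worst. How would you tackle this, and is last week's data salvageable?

Those spikes are almost certainly water vapour. Humidity drifts away from its level in your single background, so later tiles suffer most, and second derivatives amplify the narrow lines. Confirm by looking for the same spikes at 1750 to 1900 cm⁻¹, where tendon barely absorbs.

For the next run:

- Purge for 30 to 60 minutes after loading, until successive blank spectra ratio to a flat line. Keep the spectrometer and microscope optics purged continuously.
- Seal enclosure gaps and check the dryer, aiming for a dew point of minus 40 °C or lower. If it can't cope, use dry nitrogen.
- Take a background on clean substrate every 15 to 30 minutes, splitting the mosaic if necessary, without opening the enclosure.

Last week's data are probably partly salvageable. Make a vapour reference from blank pixels in late tiles, or record one at identical settings with the purge briefly reduced. Subtract it with a scale fitted per spectrum, or include it as an interferent in extended multiplicative signal correction. Then try a Savitzky-Golay second derivative with 9 to 13 points.

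Trust the result only if 1750 to 1900 cm⁻¹ is flat and comparable early and late tissue agrees, since smoothing can turn residual vapour into convincing amide components. Otherwise, keep those tiles for band area maps and remeasure key regions for secondary structure.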